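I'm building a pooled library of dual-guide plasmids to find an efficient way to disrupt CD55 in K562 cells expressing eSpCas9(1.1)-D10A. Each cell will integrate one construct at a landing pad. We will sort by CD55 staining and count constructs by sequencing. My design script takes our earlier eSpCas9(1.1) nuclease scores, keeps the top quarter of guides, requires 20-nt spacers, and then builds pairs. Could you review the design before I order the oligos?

Remove both the nuclease cutoff and the length filter. A guide that scores poorly with the nuclease, including an extended or truncated one, may belong to your best nickase pair. Sorting cannot recover a pair you never synthesized.

Have the script enumerate all PAM-out combinations on opposite strands within roughly 100 bp, giving each guide several partners where possible. Add non-targeting constructs and each guide paired with a non-targeting spacer. Those single-nick controls should yield little knockout, so they cannot rank guides.

Run three independent replicates in your nickase cells and sort around day 10. Sequence both bins so that the two guides in each construct remain linked. Multiply each construct's read share in a bin by that bin's share of cells. Its knockout fraction is then negative / (negative + positive), from which you subtract the non-targeting background.

Rank whole pairs, eliminating a guide only when all its combinations clearly trail. The evidence for rescue is limited to plasmid transfections at a few targets, so retest pooled winners individually and sequence across both nick sites.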